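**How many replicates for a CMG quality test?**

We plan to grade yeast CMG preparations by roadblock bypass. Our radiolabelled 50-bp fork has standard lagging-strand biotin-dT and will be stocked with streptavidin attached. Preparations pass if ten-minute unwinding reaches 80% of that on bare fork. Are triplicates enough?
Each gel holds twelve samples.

**Best answer**

Your score counts only enzymes that first get onto the DNA. When a signal needs a step besides the one being judged, failures there masquerade as inactivity. Vaccine virus counts based on visible cell damage likewise run low in cells that get infected but barely show it.

Pre-bound protein can halve unwinding on this fork, probably by hindering loading, so you could reject good preparations however many replicates you run.

Load 50 nM CMG onto 5 nM bare fork with 0.1 mM ATPγS for two hours at 37°C. Then add the roadblock, followed by 2.5 mM ATP with free biotin. Because streptavidin slips off this attachment in duplex DNA, use traptavidin, and check retention against free biotin without helicase. Choose your replicate number from that assay's scatter.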